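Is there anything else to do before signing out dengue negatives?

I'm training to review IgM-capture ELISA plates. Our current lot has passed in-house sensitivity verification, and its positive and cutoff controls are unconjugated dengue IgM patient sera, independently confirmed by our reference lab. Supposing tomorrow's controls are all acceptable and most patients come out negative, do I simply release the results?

Yes. The time to worry is when a kit's controls can generate signal without antigen or detection antibody, as happens in one chikungunya kit. A weak detection reagent can then hide positive patients behind a valid run.

Your controls are unconjugated dengue IgM sera, so they rely on every reagent your patients' samples do. Dead antigen or detection antibody would fail the plate, and your lot's sensitivity has been checked already. If tomorrow's controls are acceptable, sign out the negatives in the normal way.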